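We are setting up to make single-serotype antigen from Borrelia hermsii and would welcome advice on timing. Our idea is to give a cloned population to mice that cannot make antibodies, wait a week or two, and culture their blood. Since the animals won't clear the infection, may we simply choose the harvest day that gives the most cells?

Let purity narrow the choice before you consider yield. This organism changes its surface Vmp by gene conversion whether or not antibodies are present. With strain DAH and a large inoculum, the majority of day-10 SCID blood cultures contain new serotypes alongside the original, so check for the same under your conditions.

Do those new serotypes arise during the infection itself? My guess is yes, though a minority in the starting tube or switching during culture could give the same picture.

Run a few animals first. Collect the inoculum, blood on day 3, and blood on your preferred late date, and split each for immediate typing and typing after culture. Amplify the vmp expression site, then examine restriction digests for added bands and sequences for mixed peaks. A deliberately mixed control tells you the smallest fraction you can detect.

Consider recloning if the inoculum fails, or less time in medium if only cultures fail. If just the late samples fail, start by testing a harvest around day 3 for both purity and adequate yield.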